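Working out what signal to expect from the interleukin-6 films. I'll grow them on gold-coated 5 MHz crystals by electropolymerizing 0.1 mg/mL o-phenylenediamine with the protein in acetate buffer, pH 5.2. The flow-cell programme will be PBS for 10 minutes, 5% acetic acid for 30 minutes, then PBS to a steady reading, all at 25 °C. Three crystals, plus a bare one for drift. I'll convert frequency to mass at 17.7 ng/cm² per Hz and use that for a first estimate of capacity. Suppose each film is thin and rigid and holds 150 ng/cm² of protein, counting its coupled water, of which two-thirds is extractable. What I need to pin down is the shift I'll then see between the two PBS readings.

The second PBS reading should be about 5.6 Hz higher than the first, after subtracting the bare crystal's drift.

Two-thirds of 150 ng/cm² is 100 ng/cm², and dividing by 17.7 gives 5.6 Hz. Losing mass raises the frequency, and the Sauerbrey conversion applies because the film is thin and rigid. Both readings are in PBS at 25 °C, so the density and viscosity step during the acid wash cancels.

Could the acid strip polymer as well and inflate the shift? It would have to dissolve or cleave the film, but 5% acetic acid is only about pH 2.4. Electrodeposited poly(o-phenylenediamine) is adherent and essentially insoluble in dilute aqueous acid, and half an hour at room temperature should not break its backbone. The first PBS flow clears loosely held material, and protonation reverses on returning to PBS. Polymer loss should be too small to alter a first estimate.

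I'll expect a rise of 5 to 6 Hz, corresponding to a capacity of about 100 ng/cm² of hydrated protein.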